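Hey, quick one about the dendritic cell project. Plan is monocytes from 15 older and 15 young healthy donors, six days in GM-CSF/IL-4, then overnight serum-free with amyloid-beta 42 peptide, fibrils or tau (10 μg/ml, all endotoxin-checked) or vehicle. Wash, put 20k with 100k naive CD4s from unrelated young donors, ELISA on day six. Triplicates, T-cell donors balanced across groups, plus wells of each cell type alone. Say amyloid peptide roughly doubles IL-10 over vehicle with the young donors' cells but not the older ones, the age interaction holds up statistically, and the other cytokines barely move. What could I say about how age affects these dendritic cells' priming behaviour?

The comparison is each donor's peptide-treated cells against the same donor's vehicle-treated cells, followed by a comparison of those changes between ages. HLA mismatch, serum withdrawal and donor-specific differentiation are shared within each pair, and T-cell donors are balanced across groups. These factors should largely cancel. The exception would be a baseline difference: if older donors' cultures already made twice as much IL-10, a missing rise could reflect a ceiling. The vehicle concentrations will show this directly, and it would refine the description without erasing the interaction.

The allogeneic system could also miss an amyloid-specific T-cell response that occurs in the body, since such naive cells are very rare and alloreactive cells dominate. That would matter for a claim that people lack amyloid-specific immunity. It does not undermine a positive finding about how amyloid conditions dendritic cells, and using young responders throughout usefully removes T-cell ageing from the comparison.

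Finally, the ELISA cannot identify which cell made the IL-10. Washing limits direct peptide effects on T cells, and the dendritic-cell-only wells reveal independent secretion, although they miss secretion prompted by T-cell contact. With five times as many T cells initially and six days of expansion, T cells are a plausible main source, and either source would still reflect a difference originating in the dendritic cells.

Provided the single-cell-type wells are low, the result supports saying that amyloid-beta 42 peptide conditions young donors' monocyte-derived dendritic cells to promote about twice as much IL-10 during allogeneic naive CD4 priming, and that this response is reduced or absent with older donors' cells, with little change in the other measured cytokines. That is consistent with an age-related loss of a regulatory response to amyloid. Claiming regulatory T-cell induction specifically would need intracellular IL-10 staining and a suppression assay.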